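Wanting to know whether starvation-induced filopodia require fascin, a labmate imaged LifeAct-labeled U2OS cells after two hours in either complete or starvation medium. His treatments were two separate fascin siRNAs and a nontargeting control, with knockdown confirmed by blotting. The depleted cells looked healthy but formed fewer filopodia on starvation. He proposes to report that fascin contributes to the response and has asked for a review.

Accept his reading, and have him compare the starved-minus-fed increase across siRNAs in independent repeats. Inhibition tests in this assay become misleading when an antioxidant such as propyl gallate is used, because it probably turns superoxide into more of the H₂O₂ signal. That situation calls for catalase and added peroxide. His treatments were siRNAs against an actin-bundling protein, so he introduced nothing that converts one oxidant into another. With knockdown verified and both siRNAs agreeing, reduced induction supports a role for fascin in the usual way.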